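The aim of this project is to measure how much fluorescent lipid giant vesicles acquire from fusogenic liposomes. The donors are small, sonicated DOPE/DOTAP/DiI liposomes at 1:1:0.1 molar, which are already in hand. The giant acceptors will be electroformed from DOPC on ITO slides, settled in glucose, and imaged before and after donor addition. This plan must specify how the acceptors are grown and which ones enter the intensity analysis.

Electroform the acceptors at room temperature with the standard DOPC settings, and analyze the settled, unilamellar ones. Swelling near 3 °C is needed when the film itself consists of DOPE/DOTAP with about 5 mol% aromatic dye. From about room temperature upward, that much dye promotes nonlamellar connections, which probably obstruct swelling. Here, that mixture is confined to the sonicated donors, which arrive after growth. The film on the electrodes is DOPC, which is both fluid and lamellar on the bench, so cooling is unnecessary. Report each acceptor's background-corrected gain in rim fluorescence.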